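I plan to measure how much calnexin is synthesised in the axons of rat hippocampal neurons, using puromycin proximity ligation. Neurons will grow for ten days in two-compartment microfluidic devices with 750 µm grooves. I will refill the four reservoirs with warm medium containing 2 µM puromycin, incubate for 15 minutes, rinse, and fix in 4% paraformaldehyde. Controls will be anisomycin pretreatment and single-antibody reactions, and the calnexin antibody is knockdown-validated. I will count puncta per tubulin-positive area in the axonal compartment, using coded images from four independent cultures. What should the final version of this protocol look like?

A punctum will tell me only that a puromycin epitope lies within a few tens of nanometres of a calnexin epitope, and they need not be on the same molecule. That matters here because calnexin sits beside the translocon and binds newly made glycoproteins. Other puromycylated chains, released at or into the ER, could end up next to old calnexin and give a signal. Anisomycin would abolish that signal, the single-antibody reactions would be clean, and the antibody would be entirely specific. I cannot predict its share, but it could be most of what I count.

Filling all four reservoirs also labels the somata, where most synthesis happens. Diffusion over 750 µm in 15 minutes should contribute little, particularly for ER-confined products. Fast transport at 1 to 2 µm per second could cover the distance, though truncated calnexin is an unlikely cargo. The risk is modest, but labelling the somata gains me nothing. Dendrites should rarely cross grooves this long by day ten, and coding and area normalisation deal adequately with scoring bias and axon density.

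To separate new calnexin from its neighbours, I need to stop its synthesis while leaving the existing protein in place. A long knockdown would remove both, but calnexin is long-lived, so a brief, sequence-specific block should work.

I will put puromycin only in the two axonal reservoirs, keeping the somatic side about 50 µl fuller so that flow opposes its entry. In sister devices from each of the four cultures, I will apply a cell-permeant calnexin translation-blocking morpholino or a mismatch control to both compartments overnight, checking that axonal calnexin staining and overall puromycin labelling are preserved. The pulse, fixation, controls and counting stay as planned. I will report only the morpholino-sensitive puncta as a relative measure of axonal synthesis, and if the signal persists, I will not attribute it to new calnexin.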